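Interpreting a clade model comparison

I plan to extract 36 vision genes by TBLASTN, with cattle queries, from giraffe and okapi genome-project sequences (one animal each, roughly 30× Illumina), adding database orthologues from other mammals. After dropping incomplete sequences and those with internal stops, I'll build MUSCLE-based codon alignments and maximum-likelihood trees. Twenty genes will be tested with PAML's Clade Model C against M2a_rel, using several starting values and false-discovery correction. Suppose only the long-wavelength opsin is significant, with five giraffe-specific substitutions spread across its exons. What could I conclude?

The giraffe sequence comes from one assembly, and codon models treat any miscalled base as a real substitution. At about 30× Illumina coverage, however, consensus errors in single-copy coding sequence are rare. Even a rough rate of one per 10,000 bases predicts only about 0.1 errors in this 1.1 kb coding sequence. Five would be very unlikely, even allowing for halved coverage of this X-linked gene in a male. Their spread across exons also argues against one misassembled or misaligned patch, so I would accept them as real.

With giraffe as the foreground, you could conclude that a class of sites in the long-wavelength opsin has evolved under different selective pressure from the background mammals, and that it is the only one of the twenty genes with detectable divergence. Report the divergent class's ω estimates and site proportion. A foreground ω convincingly above one supports positive selection, whereas an increase that stays at or below one also fits relaxed constraint. The five substitutions are candidates for functional change, but the test does not establish altered colour vision.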